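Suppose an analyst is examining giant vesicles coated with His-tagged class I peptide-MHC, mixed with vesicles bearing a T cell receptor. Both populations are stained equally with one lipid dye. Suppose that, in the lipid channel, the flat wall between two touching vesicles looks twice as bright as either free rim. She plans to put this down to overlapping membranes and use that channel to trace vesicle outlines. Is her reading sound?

Start with where the light comes from. After background subtraction, intensity is proportional to the amount of dye in the imaged volume. Let the free membranes give intensities A and B. At a contact, the two bilayers lie closer than the microscope can resolve, so their signals add to A + B even if no molecule moves. Accumulation is therefore measured by

R = contact intensity / (A + B),

and overlap alone gives R = 1.

Trouble arises when a protein's signal rises above that level and the excess is credited to a receptor. Refolded, labeled class I peptide-MHC on Ni-NTA vesicles accumulates at contacts with no receptor present. A claim of receptor binding would therefore call for imaging the ligand alone and distinguishing the two kinds of vesicle.

Here the signal is a lipid dye, and she is inferring nothing about what holds the vesicles together. Equal staining makes B = A, and the wall gives 2A, so R = 2A / (A + A) = 1. Two membranes account for all the brightness. She should attribute it to overlap and trace the outlines as planned.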